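**Handbook: predicting indicator responses**

A mouse can overeat for three days after an engineered Gs-coupled receptor is switched on in its hunger neurons. Yet staining those neurons for c-fos, the customary sign of activation, shows no clear rise. Nobody knows why. Staining for phosphorylated CREB, an earlier step in signalling, does reveal the response.

Kidney cells in perfused chips can likewise die without releasing extra KIM-1, a standard injury marker. The protein must be both made and shed, and some compounds possibly hinder shedding. A positive control that raises it offers no protection against this miss.

Both markers depend on a further response that an affected cell need not make, so both understate what has happened.

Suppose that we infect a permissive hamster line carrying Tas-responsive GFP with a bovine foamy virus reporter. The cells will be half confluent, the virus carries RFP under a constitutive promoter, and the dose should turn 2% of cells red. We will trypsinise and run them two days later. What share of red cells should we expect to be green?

Infection corresponds to receptor signalling or kidney injury, and GFP to c-fos or KIM-1. The further response is Tas production, which must begin at a weak internal promoter. Silent or defective genomes can be red without achieving it, so guessing half or more could leave us badly short of events.

For foamy virus with RSV-driven RFP in HT1080 indicator cells, the two-day share is about 10%. For bovine virus in hamster cells, that is only a starting guess.

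1. Measure the red fraction, f, and green share, p, in a low-multiplicity pilot.
2. Collect 400/(f × p) cells, or 200,000 if f is 0.02 and p is 0.1.
3. Test the indicator with an unrelated vector expressing linked RFP and Tas constitutively. Most red cells should turn green.
4. Record the marker's promoter beside titer and share. A Tas-linked viral marker conceals inactive infections, so inhibition can lower its titer while overlap stays high.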